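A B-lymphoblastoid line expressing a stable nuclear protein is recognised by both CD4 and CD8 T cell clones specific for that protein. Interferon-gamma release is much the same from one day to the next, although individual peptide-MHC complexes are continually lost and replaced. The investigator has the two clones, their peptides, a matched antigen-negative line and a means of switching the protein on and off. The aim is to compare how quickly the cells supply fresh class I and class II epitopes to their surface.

Remove the existing epitopes with acid from cells that already present them, and follow their return. This can work for both classes. Class II is considered resistant to the usual wash of one to three minutes, but 20 minutes on ice can abolish its recognition while leaving the cells able to present again. It must therefore not be used as an acid-resistant control.

Timing presentation after switching the protein on is a poor substitute. Class II draws slowly on accumulated protein, so building that pool can add days to the apparent replenishment time.

1. Wash the cells in PBS and resuspend them gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
2. Neutralise with excess complete medium and wash several times.
3. Fix one aliquot at once. Reculture the remainder beside unstripped cells, sampling both through the first day and for several days afterwards.
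4. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Unfixed targets would replenish their epitopes during the assay.
5. Begin with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma at 18 hours. Confirm by peptide titration that responses are below saturation.
6. For each time, calculate relative recognition as (stripped − background)/(unstripped − background), using the antigen-negative line for background.

The first value should be near zero. If it is not, adjust the exposure before interpreting recovery. Check viability after stripping and after reculture, and confirm that stripped cells pulsed with peptide still stimulate each clone.

The assay measures T cell recognition, which does not prove physical removal of peptide. Class II evidence is limited to a few HLA-DR and HLA-DQ epitopes in lymphoblastoid lines, so verify stripping and survival for every new epitope or cell type.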